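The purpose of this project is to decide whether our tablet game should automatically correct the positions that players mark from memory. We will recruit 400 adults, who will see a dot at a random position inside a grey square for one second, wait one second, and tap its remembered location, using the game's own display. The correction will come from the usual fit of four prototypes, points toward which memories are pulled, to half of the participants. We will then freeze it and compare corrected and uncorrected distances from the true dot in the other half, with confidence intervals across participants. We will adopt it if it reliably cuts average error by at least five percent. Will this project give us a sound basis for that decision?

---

Could the correction appear to help when it really doesn't? Overfitting is the obvious route, since a model can absorb the quirks of the people used to fit it. Here it is frozen and scored on 200 different adults, so those quirks earn it nothing on average. It also has to work from the tap alone, as it would in the game. Pushing taps away from prototypes can magnify random scatter while removing bias, but distance from the true dot captures both effects, so any such cost is counted.

What if the improvement comes from something other than memory, such as a consistent finger offset or reluctance to tap near an edge? That would matter for a theory of spatial memory. For this decision, a tap moved closer to the target is a benefit whatever the cause, and using the game's own display means those habits should carry over into play.

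Might four prototypes be the wrong description and conceal a gain? People could be drawn toward other locations, or more of them, and a richer model might do better. Yet the fit would then simply deliver whatever improvement it can, and the test would measure that honestly. A failure would count against this particular correction, which is the one being considered for adoption.

Could noise obscure a five percent benefit? Each tap is scored both ways, so much of the difference between accurate and careless players cancels. Even if individual improvements had a standard deviation of 15 percent of average error, dividing by the square root of 200 gives a standard error near one point, and an interval of roughly two points either side. Only a benefit close to the threshold would be ambiguous, and little would be lost either way in that case. Calculating intervals across participants also avoids treating repeated taps as independent.

Yes, I am confident the project gives a sound basis for deciding whether to adopt this correction. Run it as planned.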